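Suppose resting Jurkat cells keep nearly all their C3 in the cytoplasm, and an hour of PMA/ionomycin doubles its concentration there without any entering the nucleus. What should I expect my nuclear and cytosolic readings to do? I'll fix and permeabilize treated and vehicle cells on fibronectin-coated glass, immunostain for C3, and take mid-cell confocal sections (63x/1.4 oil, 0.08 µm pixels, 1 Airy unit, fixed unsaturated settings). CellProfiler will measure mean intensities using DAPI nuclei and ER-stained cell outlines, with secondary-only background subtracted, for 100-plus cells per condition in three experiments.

Jurkat cytoplasm is thin, so blur across the nuclear boundary is worth sizing up. The rim is roughly 1–2 µm wide, against lateral resolution near 0.25 µm, and a mid-cell section under 1 µm thick lies well within a nucleus roughly 8–10 µm across. Mixing therefore affects only a narrow border. It slightly dilutes the cytoplasmic mean in both groups, largely cancelling in the fold change, and contributes little to the nuclear mean.

Expect the background-subtracted cytosolic reading to roughly double while the nuclear reading stays near background, with at most a small absolute rise from edge spillover that does not indicate nuclear entry.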